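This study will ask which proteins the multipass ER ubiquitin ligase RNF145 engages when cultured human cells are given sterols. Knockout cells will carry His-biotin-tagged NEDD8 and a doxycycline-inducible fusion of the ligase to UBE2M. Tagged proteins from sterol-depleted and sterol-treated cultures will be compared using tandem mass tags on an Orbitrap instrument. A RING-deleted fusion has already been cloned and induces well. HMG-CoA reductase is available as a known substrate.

The construct will be selected by measured NEDD8 transfer before any multiplexed samples are prepared. A fusion retaining a multipass membrane region can induce well while remaining nearly inactive, in which case reporter ratios would mostly describe background. Short cytosolic fragments can label membrane-anchored proteins and will be included from the outset.

1. We will compare three RING-free fusions. These will contain the smallest cytosolic segment that might bind substrates or their ubiquitin chains, that segment extended through any adjacent binding region, and the existing RING deletion.
2. Each will be induced in the knockout background under both sterol conditions. Unfused RNF145 will provide the baseline.
3. We will blot for fusion expression, total tagged conjugates and NEDD8-modified reductase. A construct will qualify only if both activity readouts exceed baseline in at least one condition. ER localization will not count toward selection. If none qualifies, we will revise the boundaries.
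4. Two qualifying constructs will be screened where possible, because boundaries can change yield considerably. Controls will include unfused UBE2M and, if one can be designed, a binding-defective fragment.
5. Conjugates from replicate cultures will be purified on nickel and then streptavidin, digested, labeled and quantified. For each construct, we will establish enrichment over controls before comparing sterol conditions.
6. We will check the lists for known partners and will not treat a longer list as more specific.
7. Candidates will be tested against intact RNF145 by endogenous co-immunoprecipitation, binding of purified proteins, and denaturing ubiquitination assays after raising or lowering ligase levels.

Support for short fragments is qualitative and comes from a different ligase, and the false-positive rate is unknown. It is also unclear whether size or anchoring is responsible. Soluble fragments may lose sterol sensing or substrate recognition within the bilayer, so a missing hit or an unchanged ratio will not exclude regulation by the intact enzyme.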